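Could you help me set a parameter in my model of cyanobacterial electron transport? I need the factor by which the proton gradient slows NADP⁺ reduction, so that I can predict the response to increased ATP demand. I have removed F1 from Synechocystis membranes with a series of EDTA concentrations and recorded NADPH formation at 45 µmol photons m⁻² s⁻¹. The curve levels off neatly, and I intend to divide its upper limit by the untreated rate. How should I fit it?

That ratio would make the gradient look too weak. Your treatment also detaches phycobilisomes, and at this irradiance the curve flattens because lost light harvesting offsets the relief of backpressure. You could end up entering about 1.35 for a factor nearer 2.

Measure the ratio again with the antennae replaced. Take membranes stripped at 10 mM EDTA and unstripped controls, and wash both twice into EDTA-free buffer with 10 mM MgCl₂. For each milliliter, mix 5 µg chlorophyll with purified phycobilisomes supplying about 18 µg phycocyanin and 9 µg allophycocyanin. Leave them in the dark for 20 minutes at room temperature, spin away unbound material, and assay. Repeat with more phycobilisomes until you gain nothing further. Blot for phycobiliproteins and F1, since chlorophyll cannot tell you how much antenna is present.

Your parameter is the reconstituted stripped rate divided by the reconstituted control rate with 2 mM ADP. Adding 5 µM FCCP to that control should give a similar ratio. If FCCP gives more, suspect residual F1 or damage. Apply the factor only to the strain and irradiance you measured.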